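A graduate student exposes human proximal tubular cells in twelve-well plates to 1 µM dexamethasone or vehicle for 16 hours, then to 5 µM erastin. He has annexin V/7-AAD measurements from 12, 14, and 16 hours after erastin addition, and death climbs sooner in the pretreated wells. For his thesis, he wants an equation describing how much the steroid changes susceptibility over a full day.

Most people would first slide the control survival curve earlier, writing D(t) = V(t + d), where D is dexamethasone survival, V is vehicle survival, and d is positive. Because V only declines, this forces D ≤ V forever.

Instead, build survival from successive intervals. If a fraction p of remaining steroid-treated cells dies in each interval, against q for vehicle, then

R = D/V = ∏[(1 − p)/(1 − q)].

Both fractions change over time. Glutathione depletion can initially make p exceed q, contributing factors below 1. Receptor-mediated ferritin induction and a smaller labile iron pool may later make p less than q, contributing factors above 1. Enough of these turn sensitization at 16 hours into protection at 24.

Early measurements contain none of those later factors. He must therefore extend sampling through heavy control death, with pretreatment unchanged, and calculate R per replicate at each harvest. A reversal needs values on both sides of 1 and a treatment-by-time interaction. Parallel iron, ferritin, and glutathione measurements should span both periods. The pattern rests on one line, and restoring iron would test its unproven explanation.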